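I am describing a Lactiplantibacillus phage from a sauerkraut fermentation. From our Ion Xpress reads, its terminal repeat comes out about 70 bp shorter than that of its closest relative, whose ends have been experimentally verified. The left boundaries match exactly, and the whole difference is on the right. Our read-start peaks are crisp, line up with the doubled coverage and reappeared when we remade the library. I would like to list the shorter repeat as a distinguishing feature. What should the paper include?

It needs a direct reading of the termini, because your library could have produced this difference. When the outermost DNA is poorly represented, peak and coverage boundary retreat together, and remaking the library can reproduce that. Ion Torrent predictions can fall short by around 75 bp on just one side, so your matching left boundary does not vouch for the right.

1. Choose an outward-facing primer within the repeat for each end, 150–250 bp back from the peak.
2. Run Sanger reactions straight from virion DNA, reading well past both your boundary and the relative's.
3. Locate the run-off, where an extra, untemplated A accompanies a roughly halved signal. The genome ends one base before that A.
4. Recompute your repeat length, and only then compare the phages.

Without those traces, drop the claim. Describe both boundaries as approximate, each possibly about 75 bp further out, and the length as a likely minimum. This error is not well characterized and could be larger, so neither adding 75 bp nor borrowing the relative's coordinate will settle it.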